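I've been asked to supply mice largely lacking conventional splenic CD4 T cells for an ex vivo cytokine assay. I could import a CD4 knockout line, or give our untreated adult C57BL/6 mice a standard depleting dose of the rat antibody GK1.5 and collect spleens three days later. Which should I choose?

An anti-rat response could neutralise the antibody, but hardly within three days of first exposure.

I would be trusting that cells with the target will be gone when I look. That trust can fail when a population expands after dosing. Transferred MAIT cells in Rag2−/−γC−/− hosts, for unknown reasons, retain their CD4+ and CD8+ subsets weeks after an early course against both.

My targets, though, are conventional T cells, which disappear even there. Their depletion from a normal spleen at day three is textbook GK1.5 behaviour, and recovery takes weeks. The knockout would bring developmental compensation, including helper-like cells that lack CD4.

I'll use the antibody at its standard dose and harvest on day three. For these cells at this interval, bearing CD4 does predict removal.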